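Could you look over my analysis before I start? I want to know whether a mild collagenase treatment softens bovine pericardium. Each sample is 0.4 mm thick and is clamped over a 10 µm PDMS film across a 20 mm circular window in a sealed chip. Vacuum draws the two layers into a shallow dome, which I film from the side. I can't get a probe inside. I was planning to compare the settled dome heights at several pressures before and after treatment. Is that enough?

Go ahead with your comparison of settled heights. Static measurements become blind when the specimen is so soft that PDMS carries almost all the load, as with epithelium in an intestine-chip. In that case it can help to compare recoil time with a cell-free baseline, though reports are mixed and anyone trying it should verify the difference on their own rig.

Your specimen is dense collagenous tissue forty times thicker than its backing. Modulus times thickness for the film is only around 10 to 20 N/m, whereas pericardium, once taut, should give hundreds or more. The tissue therefore controls the dome height, and softening will show directly.

1. Run a film alone at low pressures to record its small contribution.
2. Mount each sample without slack, keep it hydrated at a fixed temperature, and cycle the pressure until successive curves overlap.
3. Step through five or six pressures, reading the height after the same settling period each time. Check for leaks and slipping at the clamp.
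4. For window radius a and dome height h, calculate the radius of curvature as R = (a² + h²)/(2h). At pressure difference p, membrane tension is T = pR/2. Average strain for a shallow dome is approximately (2/3)(h/a)².
5. Plot tension against strain and subtract the film's tension at matching strain. Pericardium stiffens as its fibers straighten, so take slopes over one common strain interval in the taut region.
6. Apply the enzyme, rinse, and repeat without remounting. Put buffer-only samples through the same schedule.
7. Divide each sample's final slope by its initial slope, and compare those ratios between groups.

If the enzyme softens the tissue, you should see taller domes at a given pressure and a fall in slope beyond the control scatter. Report this as an effective membrane stiffness, since the spherical approximation averages over fiber directions.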